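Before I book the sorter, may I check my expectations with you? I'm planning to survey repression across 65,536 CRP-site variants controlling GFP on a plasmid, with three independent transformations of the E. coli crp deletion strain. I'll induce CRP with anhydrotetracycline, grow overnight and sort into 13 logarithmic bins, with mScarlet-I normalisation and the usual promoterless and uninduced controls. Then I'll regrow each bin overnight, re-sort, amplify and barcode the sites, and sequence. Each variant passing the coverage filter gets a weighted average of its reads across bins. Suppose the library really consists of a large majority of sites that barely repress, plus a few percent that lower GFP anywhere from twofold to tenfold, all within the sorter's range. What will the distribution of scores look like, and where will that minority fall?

If I imagine the scores coming out wrong despite good controls, I look first at what happens after the sort, because the fluorescence controls cannot see regrowth or PCR. A variant could be over- or under-counted there. But its score depends on how its own reads divide among bins, so a bias that follows its sequence into every bin largely cancels. To erase a twofold repression, the bias would have to move much of its weight by a bin or more. With nearly identical amplicons, and growth competition mainly among cells of similar expression, I expect modest noise. Unequal sequencing depth between bins could shift scores more systematically, so I would scale each bin's reads to its share of cells in the original sort.

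Next I wonder about false repressors. Because most cells are bright, even a little mis-sorting could populate the dim bins, and an occasional clone will carry a broken GFP. The second sort removes most strays, although it would retain a broken reporter. Such a mutation would have to dominate that variant's cells, which is plausible for a few poorly represented sites but unlikely to recur across three transformations unless already present in the shared plasmid pool. That could produce isolated outliers without reshaping the distribution.

So I expect what you probably do: one large peak at high GFP, near the unrepressed level, with a thin tail towards low GFP containing the few percent of real repressors, in roughly the right order. If the 13 bins span two to three decades, twofold repression will lie roughly one to two bins below the peak and tenfold roughly four to seven. The weakest may merge into the peak's shoulder, while the strongest should stand well clear. A continuous range of strengths will give a tail with no distinct second peak. I would book the sorter.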